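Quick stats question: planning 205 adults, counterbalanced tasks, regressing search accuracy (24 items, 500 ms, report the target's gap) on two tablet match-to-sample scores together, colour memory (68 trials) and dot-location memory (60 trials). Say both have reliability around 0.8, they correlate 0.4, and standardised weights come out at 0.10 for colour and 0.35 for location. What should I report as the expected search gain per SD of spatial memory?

I'll start with what the 0.35 describes: the predicted difference in search accuracy, in SD units, per SD of measured location score with measured colour score held fixed. The weights imply simple correlations with search of 0.39 for location and 0.24 for colour, and together they explain about 16% of the variance.

Could the overlap between predictors make that weight unstable? A correlation of 0.4 gives a variance inflation factor of only 1.19. With 205 people, I get a standard error of roughly 0.07, so collinearity is no real concern.

Next I wonder about measurement error, since a test score is an imperfect measure of memory ability. With two correlated predictors, error both weakens the weights and lets one test take credit for what the other misses, so I need to correct them jointly. Assuming independent errors and reliabilities of 0.8, the predictor correlation becomes 0.50, and the correlations with search become about 0.436 and 0.268. The location weight is then (0.436 − 0.5 × 0.268)/0.75, or about 0.40, while colour falls to about 0.07. That shift of 0.05 is smaller than one standard error and leaves the interpretation intact. For prediction from the actual tablet scores, no correction is needed at all.

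I would report 0.35 SD higher search accuracy per SD of spatial memory score, adjusting for colour memory score, with a rough 95% interval of 0.21 to 0.49. Multiplying by the SD of search accuracy gives natural units, so an SD of 10 percentage points would mean 3.5 points. If you also want the figure per SD of error-free spatial ability, give about 0.40, labelled as reliability-corrected. I'd call either an expected difference between people, since “gain” could suggest that training memory would improve search.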